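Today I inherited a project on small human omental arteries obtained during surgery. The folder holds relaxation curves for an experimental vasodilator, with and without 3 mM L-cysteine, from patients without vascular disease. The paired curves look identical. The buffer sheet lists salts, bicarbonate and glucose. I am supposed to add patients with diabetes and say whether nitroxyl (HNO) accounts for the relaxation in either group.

Before spending tissue, I need to know whether this setup could have detected HNO. I see no chelator and no positive control. In such buffer, healthy rat mesenteric arteries can relax normally to Angeli's salt just minutes after receiving 3 mM cysteine, whereas with EDTA the inhibition returns. I will label the old curves inconclusive and attach the buffer sheet.

From now on, about 26 µM EDTA goes into all the buffer. That remedy rests on one donor in one rat artery, so I must verify it here. Both patient groups need Angeli's salt and drug curves, each with and without five minutes of 3 mM cysteine. I cannot save rings by validating only the diabetic group, which might pass while the other fails.

I will compute control minus cysteine pEC50, take its antilog for the fold shift, and compare maxima, with confidence intervals for both differences. A drop in either measure is inhibition.

If both agents are inhibited, I can write "supports HNO", though never "proves". Angeli's salt alone points away from extracellular HNO. If neither is inhibited, my assay has failed.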